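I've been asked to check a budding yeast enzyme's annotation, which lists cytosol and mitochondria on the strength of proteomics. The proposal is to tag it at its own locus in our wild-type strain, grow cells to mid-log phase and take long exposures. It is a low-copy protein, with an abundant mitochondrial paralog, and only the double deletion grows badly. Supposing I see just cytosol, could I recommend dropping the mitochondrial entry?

I would be arguing from the absence of a weak protein in a place where a strong, apparently interchangeable one is present. That makes me uneasy. A protein in this position can go unseen in one compartment, even with generous exposure, and then show up there once its relative is gone. I know of this only for one plant pair, and no mechanism is established, so I can't assume it holds in yeast.

Still, the pieces are here: unequal abundance, genetic redundancy and proteomic evidence for the disputed site. Cytosol-only images might lead me to delete a correct annotation.

I'll therefore image the same native-locus fusion in wild type and a verified paralog deletion, grown together and acquired identically. A strong-promoter fusion in wild type will be my second test. I'll judge mitochondrial marker overlap in single sections, with untagged, marker-only cells of each genotype defining background. If both tests reveal mitochondrial enrichment, I'll recommend keeping the entry and noting those conditions, without inferring the size of the wild-type pool from the mutant.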